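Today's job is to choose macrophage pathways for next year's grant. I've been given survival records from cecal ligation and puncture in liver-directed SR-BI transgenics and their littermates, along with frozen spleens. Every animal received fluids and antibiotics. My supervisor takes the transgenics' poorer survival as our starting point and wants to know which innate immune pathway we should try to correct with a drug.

Any target I pick assumes those deaths were immune in origin. Yet extra hepatic SR-BI can strip resting adrenals of nearly all lipid and weaken the septic corticosterone rise, with hardly any adrenal transgene expression. Even the spleens could reflect that shortage. This isn't established for every line, so my first aim will measure adrenal lipid and septic corticosterone, then repeat survival with steroid replacement and vehicle in both genotypes. I'll assess benefit within each genotype, because curves also converge when steroids hurt littermates. Rescue with matching hormone and lipid deficits would implicate the adrenals, so target selection waits.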